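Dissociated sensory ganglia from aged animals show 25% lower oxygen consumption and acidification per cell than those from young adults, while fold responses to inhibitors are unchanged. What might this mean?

My first suspicion would be a different mix of cells in the aged preparations. Both rates falling together with preserved fold responses suggests less active material per counted cell, with the mitochondria present working fairly normally. A specific respiratory defect would more typically reduce relative reserve or raise glycolysis in compensation.

I would consider these explanations in order:

1. The aged preparations contain proportionally fewer neurons, or smaller ones. Older ganglia are more fibrous, their large neurons are easily lost during dissociation, and they can contain more macrophages and other small cells. Neurons can dominate both rates in overnight adult rat DRG cultures, so a fall from 10% to 7.5% neurons could explain your whole gap. Stain the assayed wells for beta III tubulin and nuclei, then normalise to neuron number and total soma area. Neurons may dominate less at other ages or in other preparations, so check by washing them off uncoated sister wells shortly after plating, then assaying and counting the cells that remain.
2. The count overestimates live, attached cells. Debris, poorer survival or weaker attachment would scale everything down together. Clean the suspension through 15% BSA and count viable cells in the wells. Include an unstained control, because lipofuscin in aged neurons fluoresces broadly.
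3. The aged cells really have lower metabolic activity. If the FCCP fold response is also unchanged, absolute maximal capacity is down by about 25%, which fits reduced mitochondrial content better than reduced ATP demand alone. Check citrate synthase activity per unit protein, or TOM20 staining within neurons.

The quickest discriminator is to image the wells you measured. If the gap disappears after accounting for live neuron number and size, composition or counting is the likely explanation. If it persists, a real ageing effect becomes much more credible. Sections of intact ganglia can then show whether any difference in cell populations or mitochondrial staining existed before dissociation.

Lower acidification does not necessarily mean lower glycolysis, because respiratory CO2 also acidifies the medium, so your two findings may partly be the same one. CO2-corrected proton efflux or lactate release will separate them. For the repeat, put both ages on each plate, match spinal levels, subtract non-mitochondrial oxygen consumption, and treat the animal as the replicate.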